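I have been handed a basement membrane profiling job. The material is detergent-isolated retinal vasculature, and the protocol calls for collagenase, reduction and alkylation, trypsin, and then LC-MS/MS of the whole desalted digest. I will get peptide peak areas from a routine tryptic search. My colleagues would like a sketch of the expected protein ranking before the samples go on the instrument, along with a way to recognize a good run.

My first instinct is to put collagen IV down with the nidogens, since collagenase leaves helical fragments with ends that the search will not accept. But that argument only predicts poor coverage. Peak area depends on how intense the searchable peptides are. Every chain also has a collagenase-resistant NC1 domain, and I am throwing nothing away. Those domains probably keep the signal high. The explanation is untested, so I will look at where my strongest peptides map.

I should therefore predict collagen IV among the leaders, at around a sixth of matrix area, with laminins possibly ahead. A nidogen-like guess would be about fourfold too low.

I need complete dissolution, which takes both enzymes, so I will check by centrifugation and microscopy. Afterward I will remove cellular proteins from the table, sum the collagen IV chains, and divide by all matrix area. I also want α1 at about double α2, with my replicates defining how close is close enough. If collagen IV comes out faint, I will revisit solubilization and the NC1 signals before accepting it.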